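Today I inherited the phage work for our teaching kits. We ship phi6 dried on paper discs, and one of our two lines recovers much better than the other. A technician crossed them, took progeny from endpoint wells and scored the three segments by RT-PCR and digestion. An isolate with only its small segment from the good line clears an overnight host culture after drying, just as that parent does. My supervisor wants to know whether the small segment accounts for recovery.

I should sequence the lysate that went onto the discs and repeat the drying with freshly purified plaques before I answer. Overnight clearing allows regrowth, so a few hardy phage could produce the same clear tube as a whole disc of them. An endpoint well may have had two founders, and the second one's digest band could easily have been too faint to score.

First I will sequence all three segments from that lysate and both parental tubes. Wherever the parents differ, I will open the traces, because repeated double peaks can disappear in a consensus. I will also note changes found in neither parent. Digesting known blends of the parents will tell me what our typing misses.

The subclones matter most here, since regrowth can amplify a population too rare even for sequencing. I will pick several isolated plaques, purify them, and genotype and dry each separately. If those with the recorded genotype recover poorly, the original result probably came from something else in the tube.

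If they all recover well, they might still share a mutation. I will credit the small segment once recovery also follows it in verified isolates from another cross and in the reverse swap.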